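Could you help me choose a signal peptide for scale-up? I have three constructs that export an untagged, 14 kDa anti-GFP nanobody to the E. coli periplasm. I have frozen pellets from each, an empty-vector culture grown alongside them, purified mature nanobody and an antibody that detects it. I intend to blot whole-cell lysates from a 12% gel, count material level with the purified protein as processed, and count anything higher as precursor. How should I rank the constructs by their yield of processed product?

A quick ranking on that rule could count fully processed nanobody as precursor. Whole-cell lysate can slow a small protein, lifting its band above the identical purified material. An uncleaned signal peptide also raises the band, so you could discard your best construct. Define the mature position with standard mixed into lysate, and put that lane on your first gel.

1. Confirm that the standard is exactly the mature, untagged product. A tag can add a couple of kilodaltons that no mixing will remove.
2. Adjust all four lysates to equal cell equivalents per lane.
3. Add standard to part of the empty-vector lysate, then add sample buffer. Aim for roughly the band strength you expect from the constructs.
4. Load pure standard, spiked empty-vector lysate, the three construct lysates and untouched empty-vector lysate side by side.
5. Measure the gap between the pure and spiked bands. Repeat the run to establish how much positions vary, and take your tolerance from that variation.
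6. Assign a band as mature when it matches the spiked band and has no counterpart in untouched empty-vector lysate. Only material above that position is a candidate precursor.
7. Where the call is doubtful, add standard directly to that construct's lysate. One intensified band favours a lysate effect, whereas a lasting doublet suggests a real difference, such as incomplete processing.
8. Quantify the mature bands within the linear range of detection, and rank by signal per cell equivalent across replicate cultures.

The slowing is known for CfaB, a fimbrial subunit of similar size, in just one gel system. Your nanobody may or may not shift, and step 5 will tell you. Finally, a whole-cell blot does not establish location, so check a periplasmic fraction from the winner before scaling up.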